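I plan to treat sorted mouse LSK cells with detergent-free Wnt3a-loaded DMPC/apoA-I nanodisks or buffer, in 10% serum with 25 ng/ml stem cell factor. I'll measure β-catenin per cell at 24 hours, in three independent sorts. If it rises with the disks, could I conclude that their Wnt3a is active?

Best answer: Your control omits carrier as well as cargo, which can make a general effect look specific. Dropping antibodies from a staining panel similarly hides the fact that mast cells bind irrelevant ones too.

But the carrier has to move the quantity being measured. Empty disks do raise total and absolute LSK counts over six days, despite HDL's reputation for suppressing progenitors, so buffer comparisons overstate a cargo's effect on growth. You are measuring β-catenin at 24 hours, which empty disks leave unchanged under these conditions.

So yes. Keep your buffer comparison, pair the readings by sort, and report a consistent rise as β-catenin stabilization by the Wnt3a cargo.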